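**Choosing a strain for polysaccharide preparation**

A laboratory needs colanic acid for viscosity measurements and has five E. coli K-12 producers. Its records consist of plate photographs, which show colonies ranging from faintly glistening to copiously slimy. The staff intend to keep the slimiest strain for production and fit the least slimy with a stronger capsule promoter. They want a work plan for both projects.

Strains making similar amounts of colanic acid can look very different, because shed polymer is associated with conspicuous slime and anchored polymer may barely show. The faintly glistening strain might already have the highest transcription. This behavior is documented in few strains, so both decisions require direct measurements.

Grow each producer under the medium and temperature conditions used for the plates. For total polymer, boil whole culture for 15 minutes, clarify, digest nucleic acids and protein, and dialyze. Measure fucose against standards by the sulfuric acid and cysteine reaction near 400 nm.

For released polymer, centrifuge an unboiled portion at 15,000 × g for 30 minutes and process only the clear top zone. Avoid filters, which can retain free polymer. Cell-free fucose divided by total fucose gives the shed fraction. For recovery from the medium, choose the strain with the most cell-free fucose.

Before replacing any promoter, measure *wza* by RT-qPCR in exponential and stationary cultures, normalizing to 16S rRNA and the parent. Include cells remaining in cloudy supernatants, since anchored capsule can hinder pelleting.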